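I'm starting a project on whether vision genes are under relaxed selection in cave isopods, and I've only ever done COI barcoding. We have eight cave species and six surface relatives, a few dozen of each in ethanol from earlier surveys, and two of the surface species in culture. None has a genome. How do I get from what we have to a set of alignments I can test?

I'd build reference transcriptomes from the two cultured species and any preserved ones that yield RNA, then use target capture on DNA from all fourteen. Capture suits often large isopod genomes, and it recovers genes that cave animals no longer express.

Dissect cultured animals' heads into RNAlater, sequence about 40 million 150 bp read pairs per species, and assemble with Trinity. Try a few preserved animals too, keeping vouchers, since 95% ethanol can preserve usable RNA for years at room temperature. This is uncertain in isopods, so extract with TRIzol, check Bioanalyzer traces and pilot low-input cDNA libraries. Success gives you closer bait references and potentially thousands of genes. Identify opsins, arrestins, TRP channels and other phototransduction genes by BLAST and gene trees. Add a few hundred single-copy genes from OrthoFinder as controls.

Have a supplier design tiled baits from all your transcriptomes. Extract DNA from legs of two or three animals per species, confirm identity with COI, and send 100 ng or more for libraries and capture. Pilot your most distant species first, as recovery declines beyond roughly 10 to 15% divergence. If it fails, add a closer transcriptome or use shotgun sequencing at 20 to 30x.

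Assemble with HybPiper, check paralogue warnings, and align with MACSE, which tolerates frameshifts. Verify stops and frameshifts against the reads and record them before masking, since they may be your best evidence. A missing gene alone doesn't prove loss.

Finally, build a species tree from the controls in IQ-TREE and run HyPhy's RELAX on both gene sets, comparing cave with surface branches. Check early how many independent cave colonisations you have, because those are your real replicates.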